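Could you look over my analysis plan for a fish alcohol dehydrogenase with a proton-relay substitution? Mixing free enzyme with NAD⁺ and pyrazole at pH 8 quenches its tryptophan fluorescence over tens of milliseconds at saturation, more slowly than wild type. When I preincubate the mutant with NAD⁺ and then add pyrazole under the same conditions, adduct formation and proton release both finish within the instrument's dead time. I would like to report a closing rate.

A saturated rate reflects the slow first-order steps anywhere along the pathway, including those after pyrazole binds. When a relay substitution slows that later chemistry, the plateau understates closure, and you need to compare chemically different trapping ligands. Your preincubation experiment shows that pyrazole binding, deprotonation and adduct formation are all much faster than the phase you are measuring. The slow event therefore comes earlier, and you can keep your usual assay.

Collect a grid of NAD⁺ and pyrazole concentrations starting from free enzyme, with a matching grid for wild type. Extract an exponential rate from every trace. Where further pyrazole makes no difference, fit k_obs = k_lim[NAD⁺]/(K_A + [NAD⁺]), and compare both k_lim and k_lim/K_A between the proteins.

Then fit the full time courses simultaneously to cofactor binding, closure and trapping, allowing a separate fluorescence factor for each enzyme form. This separates closing from reopening. Check the resulting dissociation constants against your steady-state values, and publish the rate constants alongside the scheme used to obtain them.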